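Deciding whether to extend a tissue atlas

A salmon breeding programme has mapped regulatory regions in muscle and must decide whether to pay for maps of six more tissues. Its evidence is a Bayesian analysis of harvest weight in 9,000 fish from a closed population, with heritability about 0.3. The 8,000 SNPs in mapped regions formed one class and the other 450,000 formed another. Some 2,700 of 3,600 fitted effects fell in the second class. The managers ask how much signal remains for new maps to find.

The unmapped class is over fifty times larger than the mapped one, in a population likely to have long-range linkage disequilibrium (LD). A weak causal variant in a mapped region therefore has many outside stand-ins, which models such as BayesRC may select instead. With several thousand causal variants, all annotated, this leakage can amount to a few hundred effects or a few thousand. These magnitudes come from idealised cattle simulations, and their variation is unexplained. The outside count could thus reflect leakage, undiscovered loci or both, and it needs calibrating before it guides spending.

1. Average the counts for each class and mixture component over independent chains. Agreement checks convergence only.
2. Calculate enrichment as (inside non-zero count / 8,000) divided by (outside non-zero count / 450,000). Leakage makes this ratio an underestimate.
3. Approximate each class's variance share by weighting its small, medium and large counts by 0.0001, 0.001 and 0.01, then dividing by the weighted total. Severe leakage can give a class with no causal variants a fifth to a third.
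4. Perform the decisive check. Simulate weights from the same fish's genotypes, preserving heritability and classes. Begin with all causal variants in mapped regions, then shift progressively more outside. Refit replicates and report every scenario that reproduces the observed table. Discount outside counts or variance only if substantial leakage appears.
5. Add up inclusion probabilities within 50 kb windows, since linked SNPs share signal. Look for well-supported large outside effects in weak LD with mapped regions.
6. Compare validation accuracy against a model without classes, remembering that an enriched annotation need not improve prediction.

The case for more tissues strengthens if only scenarios with sizeable outside fractions match, or if step 5 finds convincing loci. If the all-inside scenario also matches, the counts cannot justify the expense, though neither do they show that the muscle map is sufficient.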